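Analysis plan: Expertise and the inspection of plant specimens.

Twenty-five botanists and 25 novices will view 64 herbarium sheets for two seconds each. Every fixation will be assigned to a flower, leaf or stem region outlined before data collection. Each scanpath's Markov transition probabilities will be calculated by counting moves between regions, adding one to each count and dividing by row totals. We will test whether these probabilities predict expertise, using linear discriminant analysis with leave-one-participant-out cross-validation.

Repeating an analysis across seeds is necessary when hidden states are fitted from random starting values, because refitting can then change significance. Here the regions are fixed and the probabilities come from counts, so every run yields identical features. We will therefore run the analysis once.

Scaling, the first principal component and the classifier will be computed within training folds. We will compare mean accuracy across sheets with 2,000 participant-level label shuffles, confirm that shuffled accuracy is near 50%, and report the single permutation p-value.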